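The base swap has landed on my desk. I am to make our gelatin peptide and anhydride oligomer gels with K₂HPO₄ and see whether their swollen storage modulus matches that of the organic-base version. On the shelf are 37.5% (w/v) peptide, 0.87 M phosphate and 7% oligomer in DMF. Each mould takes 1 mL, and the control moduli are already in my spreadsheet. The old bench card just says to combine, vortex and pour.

I cannot reuse that card. The phosphate will turn the peptide cloudy, and cross-linking in that state would give a soft, nonuniform gel that I might wrongly blame on the base itself. Saving the phosphate for last would not help, since the reaction would be running while the precipitate dissolved.

So I will mix 400 µL of peptide with 100 µL of phosphate thoroughly for a minimum of 30 s, and longer if any haze lingers. Once it is clear, I will add 500 µL of oligomer, vortex for 5 s and cast.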